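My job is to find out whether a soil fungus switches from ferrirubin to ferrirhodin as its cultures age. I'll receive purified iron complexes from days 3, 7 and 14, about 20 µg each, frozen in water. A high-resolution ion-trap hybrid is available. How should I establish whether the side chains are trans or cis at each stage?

The switch wouldn't change the mass, so I need fragments, and my samples come bound to metal. Similar fragmentation of complexes is poor evidence that their ligands are identical. These particular iron complexes look alike by MS/MS, so a real switch could pass for a flat time course.

Freed of iron, they fragment differently, though no one knows why, and that spares me chemical degradation. Starting with a trial portion, I'll use excess 8-hydroxyquinoline (60 °C, 30 minutes), extract five times with chloroform and desalt the aqueous layer. Then I'll fragment [M+H]⁺ at m/z 958.47.

I'll score trans wherever there is a strong 828.399, from loss of internal hydroxyornithine with all three acyl groups retained. I'll score cis wherever acyl losses dominate, at 846.42, 734.37 and 622.32. Any intermediate time point will need standards before I interpret it.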